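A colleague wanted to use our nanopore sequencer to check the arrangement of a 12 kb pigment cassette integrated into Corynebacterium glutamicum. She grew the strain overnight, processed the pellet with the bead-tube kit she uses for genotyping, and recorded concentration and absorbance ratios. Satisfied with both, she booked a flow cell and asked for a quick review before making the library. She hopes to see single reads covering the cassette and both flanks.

A nanopore read is made as one molecule passes through a pore, so extraction sets its maximum length. Bead beating can cut this organism's DNA to 2–8 kb, too short for her cassette, and absorbance will not reveal that. Simply switching to detergent is unlikely to release DNA.

She should extract again with Zymolyase plus detergents. The bacterium has no yeast glucan, but this glucanase preparation also supplies protease, which may weaken the envelope.

The pellet from 25 ml of culture goes into 2 ml containing 30 units of Zymolyase 100T, 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. After 30 minutes at 50°C and 3 hours at 37°C, gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation can recover fragments around 20 kb.

The recipe is little tested, so she should include a tube lacking enzyme and size both preps before using the flow cell. Reads may still run shorter than the input.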